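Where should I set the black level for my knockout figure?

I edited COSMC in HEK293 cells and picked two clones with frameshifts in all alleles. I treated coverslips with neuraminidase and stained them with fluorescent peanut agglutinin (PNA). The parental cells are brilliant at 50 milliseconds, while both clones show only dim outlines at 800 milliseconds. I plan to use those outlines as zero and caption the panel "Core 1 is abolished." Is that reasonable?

Keep the outlines visible and write "Core 1 is strongly reduced." They may well be real Core 1, since COSMC2, once presumed a pseudogene, appears to chaperone the synthase C1GALT1 weakly even when every COSMC allele is broken.

Take your zero from a C1GALT1 knockout of the same line, treated identically and also imaged at 800 milliseconds. If your clones are brighter, delete COSMC2 in them and see whether the outlines disappear. That check is worthwhile because the evidence for this backup rests on lectin staining.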